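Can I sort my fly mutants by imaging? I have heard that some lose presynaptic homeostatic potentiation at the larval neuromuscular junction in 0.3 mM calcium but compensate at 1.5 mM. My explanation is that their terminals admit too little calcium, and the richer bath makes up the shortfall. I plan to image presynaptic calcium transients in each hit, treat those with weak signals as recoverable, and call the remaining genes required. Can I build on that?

Your sorting rule never measures compensation at 1.5 mM. It substitutes a mechanism, and the mechanism is unknown. The recovery itself is real: Pi3K68D mutants still induce potentiation, but its expression depends on the calcium present during recording. That does not establish weak calcium entry as the cause, so neither a dim nor a bright terminal can classify a hit.

Measure recovery directly. Record each hit and its control at 0.3 and 1.5 mM calcium, with and without 15 μM philanthotoxin for 10 minutes. Use two-electrode voltage clamp and HL3 with 10 mM magnesium throughout. Divide mean evoked amplitude by mean miniature amplitude to get quantal content, then compare treated with untreated muscles within each genotype and concentration. If miniatures halve, full compensation doubles that number.

Keep the imaging as a separate test of your idea, and classify by the recordings. Call hits that recover calcium-sensitive, and reserve "required" for those blocked at both concentrations while controls compensate.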